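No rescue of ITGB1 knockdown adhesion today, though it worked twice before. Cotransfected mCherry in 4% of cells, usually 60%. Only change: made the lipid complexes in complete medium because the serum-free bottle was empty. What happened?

Making the complexes in complete medium almost certainly ruined the transfection. Serum proteins bind the cationic lipid and interfere with its assembly with DNA. Most reagents tolerate serum on the cells once complexes have formed, but need it absent during mixing. With only 4% of cells transfected, you wouldn't see rescue in a bulk adhesion assay, so today's result doesn't count against the two that worked.

For the repeat, I'd do the following:

1. Get fresh Opti-MEM, or use plain DMEM with no serum or antibiotics. The unsupplemented base for your complete medium will usually do.

2. Start with fresh knockdown cells at your usual density, typically 70 to 80% confluent. Retransfecting today's cells adds toxicity and shifts the knockdown timing.

3. Keep the amounts that worked before. For Lipofectamine 2000 in a six-well plate, a typical mix is 2.5 µg DNA and 5 to 7.5 µl lipid, each diluted in 125 µl serum-free medium. Combine them, wait 10 to 20 minutes, and add dropwise.

4. Check mCherry at 24 hours, and only run the adhesion assay if it's approaching your usual 60%. Collect floating cells when you check, since ITGB1-depleted cells attach poorly and losing them can skew the percentage.

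If you want to confirm the cause, add one mCherry-only well with complexes made in complete medium and another with them made serum-free. You'll know the next day.

Should the serum-free well also be poor, try a fresh tube of lipid, particularly if yours could have frozen. After that, check the plasmid's concentration and integrity, then thaw an earlier passage of cells.

If you still have images from today, you could compare attachment or spreading in the few mCherry-positive cells with their negative neighbours, but treat that as a hint only. Record the run as a technical failure based on transfection efficiency, and set a cutoff, say 40%, for future runs. A few 10 ml aliquots of Opti-MEM kept aside will cover the next empty bottle.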